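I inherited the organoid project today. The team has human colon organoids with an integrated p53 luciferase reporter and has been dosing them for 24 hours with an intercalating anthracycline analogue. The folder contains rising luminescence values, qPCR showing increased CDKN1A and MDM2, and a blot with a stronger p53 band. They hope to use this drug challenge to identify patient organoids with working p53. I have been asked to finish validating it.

I should run the challenge in matched wild-type and TP53-knockout organoids before we classify any patient sample. If this analogue displaces histones, it could turn on the reporter and the native genes without p53, and we would label defective organoids as functional. The qPCR shares that weakness with the luciferase. The blot only tells me that p53 accumulates.

I'll pool several knockout clones and confirm that the protein is missing after treatment, when it would normally be easy to see. Dominant-negative p53 can give me a separate check.

Both genotypes will get the analogue, vehicle, bleomycin and CBL0137, with reporter and transcript measurements throughout. Bleomycin leaves nucleosomes in place, so its reporter signal should require p53. CBL0137 damages chromatin and should work either way. Doxorubicin is a tempting comparator, but it does both things and would settle little.

I'll keep the dose steps small, since a bell-shaped response could peak within about a threefold window. Ethynyl uridine labeling will show whether overall transcription is changing.

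After normalizing to cell number, I need two values per genotype: treated divided by vehicle, and treated minus vehicle. Losing p53 can drop the baseline by hundreds of times, so an impressive ratio might represent very little light. I must also see that knockout readings sit above background.

If knockout abolishes induction, I can call it p53-dependent. If induction survives, there is an independent component, even if p53 contributes normally. I would then look for FACT moving into the chromatin pellet, and run comets, γH2AX and p53 serine 15 phosphorylation alongside. Those three should stay near baseline if only chromatin is damaged.

This concern rests on a few cell lines, and other groups' findings are inconsistent, so our organoids need their own test. For now, my summary will say that the reporter and transcripts rose and that p53 dependence has not been tested.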